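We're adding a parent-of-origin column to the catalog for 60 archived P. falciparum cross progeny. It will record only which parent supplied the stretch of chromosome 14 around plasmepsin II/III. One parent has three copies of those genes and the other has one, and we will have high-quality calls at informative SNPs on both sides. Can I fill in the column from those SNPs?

Your SNP patterns arise because meiosis hands each offspring long segments of parental chromosome, with the markers along them. At this array, an offspring can receive those markers yet have a different copy number from its parent, which causes trouble when someone uses them to test a dosage effect. Your column records ancestry alone, and a segment's origin is the same however many repeats it now holds. Go ahead with the SNPs. Enter the matching parent where both flanks agree, and mark the clone as recombinant in that interval where they disagree.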